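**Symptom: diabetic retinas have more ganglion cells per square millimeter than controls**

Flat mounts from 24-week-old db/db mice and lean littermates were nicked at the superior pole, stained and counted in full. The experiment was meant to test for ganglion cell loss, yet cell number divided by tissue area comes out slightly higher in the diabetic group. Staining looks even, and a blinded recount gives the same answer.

**Possible cause:** The diabetic mounts may retain less peripheral retina. Because that zone has few cells, its removal during dissection lifts the average of what remains. Recounting cannot help, and comparing totals would mistake missing tissue for cell death.

**Fix:** Measure identical territory in all eyes.

1. Mask the tissue at a uniform scale, and index pixels by distance from the optic disc and angle from the nick.
2. Rearrange narrow rings into centered, angle-ordered rows, with counts attached. Delete relief-cut gaps, but hold folds and holes in position as missing data.
3. Superimpose both genotypes at the disc and select the area common to every mask.
4. Calculate cells per square millimeter there, once per mouse.

**Verification:** Present both sets of densities. If the excess fades, unequal coverage is a likely explanation. Evidence that diabetic eyes lose more edge is limited, so compare how far each group's areas fall short of the union of all masks, and examine the margins to distinguish tearing from shrinkage or smaller eyes. The excluded periphery remains untested.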